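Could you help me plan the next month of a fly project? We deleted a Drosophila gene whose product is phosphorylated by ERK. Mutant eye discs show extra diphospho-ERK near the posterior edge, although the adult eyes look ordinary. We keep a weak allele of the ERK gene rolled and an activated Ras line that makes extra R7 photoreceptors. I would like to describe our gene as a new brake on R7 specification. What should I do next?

Cross the deletion into both of those stocks and count R7 cells per ommatidium, with single mutants raised alongside at the same temperature. Losing a brake should worsen activated Ras and relieve weak rolled. If it relieves Ras and worsens rolled, your gene promotes R7 specification.

Your stain cannot decide this, because an ERK substrate might both carry the signal and feed back against it. In the worm germline, losing rskn-1 adds diphospho-ERK at the gonad loop, yet suppresses activated Ras and enhances weak ERK mutants. The small oocytes caused by Ras are linked to activation elsewhere, in early pachytene. Feedback is an unproven explanation there, and your gene may differ.

Next, stain distinguishably marked mutant and control discs together, set exposure on controls, and score the rows where R7 is recruited separately from the posterior edge. Check phosphorylation of another ERK substrate if you can.

Validate any phosphatase mutant before using it as a high-signal control. Worm labs still disagree over which way losing lip-1 moves germline signaling.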